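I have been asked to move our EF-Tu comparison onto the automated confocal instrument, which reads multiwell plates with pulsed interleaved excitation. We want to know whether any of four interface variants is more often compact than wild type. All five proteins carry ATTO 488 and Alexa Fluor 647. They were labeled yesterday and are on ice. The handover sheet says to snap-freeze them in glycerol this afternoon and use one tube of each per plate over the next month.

The instruction to snap-freeze is the line that stops me. With these dyes, thawed EF-Tu sometimes contains an extra population at FRET efficiency 0.9–1, even after flash-freezing in 25% glycerol. With one tube per variant, a bad tube would look like an interesting mutation. Interleaved excitation lets me select molecules with both dyes, but it does not tell me whether their high FRET is native.

I can see the overlap from E = 1/[1 + (R/R₀)⁶]. Taking R₀ as 53 Å, an open distance of 62 Å gives 0.28 and a compact distance of 41 Å gives 0.82. If a share f is artifact, I measure f + (1 − f)p instead of the true compact share p. Supposing f were 0.10, a variant at 0.15 would appear near 0.24. Trimming the histogram would cost me real compact molecules as well.

So my priority is to get instrument time now. I will keep working portions dark on ice and freeze only reserves. Later plates get small, newly labeled batches, preferably from recent purifications.

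For every well, I will first hold 0.5–1 µM protein with 10 mM nucleotide at 37 °C for two hours. Then I will dilute to 50–100 pM with 1 mM nucleotide and 0.1 mg/mL BSA. The first run will provide never-frozen replicates of each protein with GDP and with a nonhydrolyzable GTP analog.

Every later plate starts with GDP wells, where a mostly open population makes stray high FRET easiest to see. Each thawed reserve needs its own well, since one good tube cannot vouch for another. If the doubly labeled fraction above 0.9 exceeds that protein's reference by more than fresh replicates vary, I relabel.

I also want the analog to still drive compaction, and at least three measurements across two purifications. I don't know how often freezing does this or how long unfrozen protein lasts, so the controls will set my schedule.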